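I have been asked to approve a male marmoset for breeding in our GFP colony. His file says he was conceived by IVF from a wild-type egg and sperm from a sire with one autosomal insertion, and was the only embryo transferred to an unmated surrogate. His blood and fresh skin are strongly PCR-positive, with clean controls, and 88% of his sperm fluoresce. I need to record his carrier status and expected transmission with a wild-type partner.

Could these signals belong to another animal? That happens when a marmoset shares fetal circulation with a transgenic littermate, and it would call for PCR on sperm and blood-depleted fibroblasts. But he was the sole embryo in an unmated female, so there was no twin, even one lost early, to supply cells. I can accept the routine PCR as his own genotype.

I will record him as a hemizygous carrier and approve the pairing. His one inherited insertion should reach about half his offspring, whatever proportion of his sperm glow.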